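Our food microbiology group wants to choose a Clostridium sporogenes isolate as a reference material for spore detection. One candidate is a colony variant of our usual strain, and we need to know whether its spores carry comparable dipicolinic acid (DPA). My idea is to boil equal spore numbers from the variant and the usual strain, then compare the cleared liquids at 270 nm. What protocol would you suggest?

Run every preparation both boiled and unboiled, and compare the increases in A270. Nearly DPA-free Clostridium difficile mutants can give strongly absorbing supernatants without heating, which makes a lone boiled value look like evidence of DPA. It is unknown whether this extends to C. sporogenes, and one extra aliquot is a cheap safeguard.

Dispense two 1 ml portions in buffer, with about 2 × 10^7 spores apiece, from the variant and from your usual strain. Give one portion an hour of boiling and its partner an hour at 37°C. Centrifuge, read the liquids, and tabulate both raw values and their difference. Make a fresh pair for each new preparation.

Low unheated values with similarly large increases in both strains mean that this artifact is not masking a shortage, and you can keep the variant as a candidate. Otherwise, add 10 µl of each liquid to 115 µl of 1 mM Tris and 150 mM NaCl, with and without 800 µM terbium chloride. After 15 minutes, measure 545 nm emission under 270 nm excitation. Keep the variant if its terbium-dependent signal matches the usual strain's.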